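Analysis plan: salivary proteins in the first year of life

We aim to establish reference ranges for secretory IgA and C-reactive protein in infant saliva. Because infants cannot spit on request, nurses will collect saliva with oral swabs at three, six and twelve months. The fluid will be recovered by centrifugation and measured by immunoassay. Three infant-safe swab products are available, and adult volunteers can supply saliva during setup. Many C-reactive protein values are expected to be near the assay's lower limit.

Before enrolment, we will assign a swab to each analyte on the basis of measured recovery. Standardising on one product is insufficient, because a swab may release one protein and trap another. Even a uniform percentage loss would shift a reference range downward and could make low C-reactive protein values unmeasurable.

About twenty adults will drool into tubes. Each specimen will supply four 300 µL aliquots, three applied to comparable amounts of the swab materials and one left without absorbent. All will pass through 0.45 µm centrifugal filters at 13,000 × g for ten minutes at 4°C. Matched aliquots will share a plate and standard curve.

We will express each swab concentration as a percentage of its absorbent-free control and plot this against the control concentration. Selection requires high, stable recovery, particularly at the low end. A nonsignificant difference alone will not qualify a product. If the analytes require different swabs, these will be collected and stored separately. Adult saliva is only a stand-in, so we will confirm the choices in infant drool where obtainable.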